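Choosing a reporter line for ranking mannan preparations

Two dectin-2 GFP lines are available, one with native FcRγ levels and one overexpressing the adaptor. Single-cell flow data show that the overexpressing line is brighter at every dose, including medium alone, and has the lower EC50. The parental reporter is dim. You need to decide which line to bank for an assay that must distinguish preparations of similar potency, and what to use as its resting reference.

Likely cause: Extra FcRγ has probably made dectin-2 responsive to glycans already in the culture. Medium-only wells are then stimulated wells. Sensitization can also broaden responses, so choosing by brightness or EC50 may select the line that separates doses worse.

What to do:

1. Compare parental, receptor-only, adaptor-only and double-expressing cells. A baseline requiring the receptor shows dependence, but does not establish binding.
2. Grow cells for about 48 hours in 25 mM mannose, 25 mM galactose or ordinary medium. Mannose occupies dectin-2 without clustering it, and galactose is the nonbinding control. Do not shorten this step, because existing GFP clears slowly.
3. Maintain those conditions through a 16-hour mock stimulation, then measure by flow cytometry.
4. Confirm that mannose spares an unrelated response, such as dectin-1 signaling, since it can affect metabolism.
5. If only mannose lowers the baseline, report likely self-recognition and stop calling those wells resting. Any remainder could be incomplete competition, lingering GFP or spontaneous signaling.
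6. For each line, collect about 100,000 cells across nine or ten doses from zero to saturation. Bin fluorescence and calculate I = H(dose) + H(GFP) − H(dose, GFP), with H = −Σp log₂p. Maximize I over dose probabilities to obtain channel capacity.
7. Correct the inflation from sparse bins by resampling at several sizes N, regressing capacity on 1/N and taking the intercept. Use a bin count where estimates plateau and shuffled data give nearly zero bits.
8. Bank the line with higher capacity. To explain the difference, compare signal power, the variance of per-dose means, with noise power, the mean of per-dose variances.

Limits: Evidence for this explanation is narrow, so run the controls in your own cells. Competition cannot tell whether the glycans are on the same cell, on neighbors or in serum.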